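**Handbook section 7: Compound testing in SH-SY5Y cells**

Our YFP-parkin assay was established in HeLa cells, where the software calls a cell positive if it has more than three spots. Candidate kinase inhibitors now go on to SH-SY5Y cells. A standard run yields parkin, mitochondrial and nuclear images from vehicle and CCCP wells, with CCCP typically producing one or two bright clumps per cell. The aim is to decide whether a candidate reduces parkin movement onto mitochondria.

1. Inspect the controls and choose the readout before viewing treatment statistics. Where clumps are few and large, replace the HeLa score with intensity and area. The three-spot cutoff calls real responders negative. Even mean counts that detect CCCP can miss partial inhibition, because a weakened clump remains one object.
2. Set size limits to retain the largest clumps, or you will discard strong responses.
3. Divide each cell's mean punctum fluorescence by the mean of its remaining cytoplasm. This captures dimming and helps correct for reporter expression.
4. Add up punctum area per cell to capture shrinkage. Report the fraction without puncta, since their area is zero and their ratio undefined.
5. Run a time course and a submaximal CCCP dose. Recruitment may be slower here, and a useful readout should give intermediate values.
6. Test several inhibitor doses with and without CCCP on independent plates, reporting counts too. Evidence on how much counts understate inhibition is thin, and this shows it for your compound.
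7. Review cell numbers and mitochondrial images, because toxicity or altered clustering can mimic reduced recruitment.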